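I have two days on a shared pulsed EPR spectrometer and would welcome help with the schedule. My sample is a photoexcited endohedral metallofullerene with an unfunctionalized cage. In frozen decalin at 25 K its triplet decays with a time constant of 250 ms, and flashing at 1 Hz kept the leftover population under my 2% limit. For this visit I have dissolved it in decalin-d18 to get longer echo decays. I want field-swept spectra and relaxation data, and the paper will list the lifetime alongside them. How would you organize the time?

Give the first session to measuring the triplet lifetime in decalin-d18, and expect to average more slowly than before. Your 250 ms may be too short for both the timing and the paper.

A bare cage has few efficient ways to shed its energy, which lets the surrounding solvent compete. Your entire decay rate is 4 s⁻¹. Should deuteration close a route worth around 1 s⁻¹, the lifetime would grow by a third with no change to the fullerene itself.

Draft the schedule around 325 to 350 ms, which is your value multiplied by 1.3 to 1.4. This is a rough allowance based on very limited evidence, and decalin may behave differently. The fastest acceptable rate is 1/[τ ln(1/r)], where r is the leftover fraction. With 350 ms and 0.02, that comes to about 0.7 Hz. Staying at 1 Hz would leave nearly 6%.

Once the sample is at 25 K, set the laser to a cautious 0.3 Hz and collect echo intensities at delays up to 2.5 s after the flash. You need a window of five anticipated lifetimes or more. Give the initial polarization decay and the later, thermalized absorptive decay their own time constants. Provided spin–lattice relaxation is much the faster process, the later constant is your lifetime.

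Use it to work out the final flash rate, then take one trace at that rate and another at half. Begin the spectra when both give the same signal per shot and the same lifetime. If they disagree, reduce the rate and try again.

In the paper, label each lifetime with its solvent and isotopic composition, and compare with phosphorescence only in a matching matrix. If you want to claim an isotope effect, bring an ordinary decalin sample prepared in exactly the same way and report Δk = 1/τ_H − 1/τ_D. Unequal degassing or freezing could otherwise account for some of the difference.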